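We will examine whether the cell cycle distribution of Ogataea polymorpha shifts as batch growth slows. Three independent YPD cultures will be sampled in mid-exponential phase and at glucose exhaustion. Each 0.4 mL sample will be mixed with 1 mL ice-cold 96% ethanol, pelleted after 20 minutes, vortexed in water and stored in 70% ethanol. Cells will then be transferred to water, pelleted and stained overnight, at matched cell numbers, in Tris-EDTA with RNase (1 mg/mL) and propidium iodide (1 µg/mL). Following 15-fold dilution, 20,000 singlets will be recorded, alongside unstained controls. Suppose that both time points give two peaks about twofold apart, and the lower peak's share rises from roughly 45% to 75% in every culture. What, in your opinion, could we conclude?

I'll follow the DNA from the flask. Mixing 0.4 mL of culture with 1 mL of 96% ethanol gives about 69%, which stops the cycle promptly and keeps nuclear DNA inside the cells. Could medium components precipitate onto them? Some may, but most YPD material leaves with the supernatant or redissolves during the two passages through water. To fake this shift, a coating would have to halve the signal in over half of the 2C cells while sparing the rest. Uneven staining would smear the peaks, so two peaks staying twofold apart make that very unlikely.

Pelleting should recover both budded and unbudded cells well. Overnight RNase removes the main competing dye target, and matched cell numbers keep dye supply comparable. Some propidium may come off after dilution, but that would move both peaks together without transferring cells between them.

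At the cytometer, I lose clumps to the singlet gate, while some attached mother and daughter pairs may pass as 2C. That affects the exact fractions, but the odds of being in the lower peak rise nearly fourfold, so gating would need to discard most of one class at only one time point. Similar gate retention would settle that unlikely possibility.

I would conclude that the distribution does shift as growth slows. Assuming the usual haploid strain, the 1C share rises by about 30 percentage points, consistent with cells accumulating in G1 or G0 before replication at glucose exhaustion. The histograms alone would not distinguish a longer G1 from arrest.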